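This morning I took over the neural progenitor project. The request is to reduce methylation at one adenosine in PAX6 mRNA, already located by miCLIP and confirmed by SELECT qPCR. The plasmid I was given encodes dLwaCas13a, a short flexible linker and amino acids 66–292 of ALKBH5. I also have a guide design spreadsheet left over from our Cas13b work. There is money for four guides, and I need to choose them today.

That spreadsheet's offsets belong to another editor, so I won't reuse them. ALKBH5 likes single-stranded RNA, yet with this short-linked domain I should put the guide right over the m6A; missing by 3 nt may mean no editing. Taking the adenosine as 0, I'll order reverse complements of three unique 28-nt windows: −14 to +13, −9 to +18 and −19 to +8. My fourth guide will bind beside the site as an expected negative, since the rule has thin support. SELECT will tell me which overlapping guide to keep.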